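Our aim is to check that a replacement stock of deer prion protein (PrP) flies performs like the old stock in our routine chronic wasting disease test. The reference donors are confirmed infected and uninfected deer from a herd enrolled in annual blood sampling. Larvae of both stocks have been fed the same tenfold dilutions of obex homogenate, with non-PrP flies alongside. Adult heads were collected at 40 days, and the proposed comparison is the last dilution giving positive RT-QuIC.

The comparison will proceed by RT-QuIC as proposed. The choice would be wrong for larvae fed whole blood or plasma, because those materials can cause PrP-dependent climbing loss and early death while leaving fly heads negative. Here the inoculum is obex, which is brain tissue, so head seeding is an appropriate measure.

Head pools will be coded, and both stocks will share each plate. We will apply the laboratory's existing positivity rule to replicate wells and treat each vial as one independent observation. A run will be accepted when the positive plate control amplifies and flies fed uninfected obex remain negative. Any signal in exposed non-PrP flies will be investigated as possible residual inoculum.

For each stock, we will tabulate positive vials by dilution and estimate the detection endpoint with its uncertainty. The replacement will be accepted if the confidence interval for the difference falls within a margin set before decoding.

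The conclusion will cover detection of seeding after brain exposure. The endpoint will be reported as a seeding limit, since more dilute brain can still affect climbing and survival.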